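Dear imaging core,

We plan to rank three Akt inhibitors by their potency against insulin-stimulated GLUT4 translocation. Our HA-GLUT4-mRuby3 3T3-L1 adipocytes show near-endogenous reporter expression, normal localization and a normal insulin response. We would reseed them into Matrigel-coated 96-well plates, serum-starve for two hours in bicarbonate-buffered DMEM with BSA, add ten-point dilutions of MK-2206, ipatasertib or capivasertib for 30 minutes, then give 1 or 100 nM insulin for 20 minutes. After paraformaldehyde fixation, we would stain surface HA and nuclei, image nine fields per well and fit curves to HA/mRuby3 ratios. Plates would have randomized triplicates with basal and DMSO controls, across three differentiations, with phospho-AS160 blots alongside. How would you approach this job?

Surface HA staining reports transporters whose outward-facing tag is accessible, while mRuby3 reports the total reporter present. Their ratio should fall when an inhibitor blocks translocation, provided that nothing else alters antibody access or red fluorescence.

Paraformaldehyde can make some membranes leaky, exposing internal HA and compressing the response. The protocol includes no permeabilization step, however, and substantial leakage would appear as high basal staining and a poor insulin response on each plate. The denominator should be stable, since roughly 50 minutes of drug exposure allows little change in reporter abundance, and fixation largely removes the pH differences between compartments. Compound fluorescence is unlikely to survive the staining washes at a level that competes with these labels. Cell loss would be apparent from the nuclei and would not itself lower a per-reporter ratio.

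The pharmacology also needs weighing. MK-2206 is allosteric, whereas ipatasertib and capivasertib compete with ATP and can increase Akt phosphorylation while inhibiting the enzyme. That would confuse a phospho-Akt blot, but phospho-AS160 measures a downstream substrate and avoids the problem. Adipocytes need only part of their Akt activity for full translocation, so curves may shift toward higher concentrations at 100 nM insulin. Testing 1 nM alongside it makes that dependence visible. Binding to BSA and differences in cell entry may also affect potency, but these belong to a cellular comparison under shared conditions.

Finally, bicarbonate medium drifts alkaline outside the incubator, and reseeded adipocytes vary in responsiveness. Ordinary handling under carbon dioxide, randomized positions and the basal and DMSO controls adequately cover both.

The job can go ahead as planned, and the risk of an artifactual ranking appears low. The fitted values should give a reasonably reliable order of cellular potency at each insulin concentration, with compounds whose curves overlap regarded as tied.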